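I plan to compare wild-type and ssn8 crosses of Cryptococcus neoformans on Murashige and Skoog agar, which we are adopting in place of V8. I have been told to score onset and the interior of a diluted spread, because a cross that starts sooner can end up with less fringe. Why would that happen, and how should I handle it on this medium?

The cause is unsettled. Serotype D ssn8 crosses on V8 in light filament early and later have a thinner fringe. Their response may finish sooner, or agar invasion and altered walls may reduce what you see. Onset and sparse interiors detect the increase either way. Treat reversal as possible on your medium and, since results differ between labs, compare spots with diluted spreads at 8–9, 18 and 44 hours, discounting filaments from each parent alone. Expect mutant interiors to lead, and follow onset and interiors wherever the fringe disagrees.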